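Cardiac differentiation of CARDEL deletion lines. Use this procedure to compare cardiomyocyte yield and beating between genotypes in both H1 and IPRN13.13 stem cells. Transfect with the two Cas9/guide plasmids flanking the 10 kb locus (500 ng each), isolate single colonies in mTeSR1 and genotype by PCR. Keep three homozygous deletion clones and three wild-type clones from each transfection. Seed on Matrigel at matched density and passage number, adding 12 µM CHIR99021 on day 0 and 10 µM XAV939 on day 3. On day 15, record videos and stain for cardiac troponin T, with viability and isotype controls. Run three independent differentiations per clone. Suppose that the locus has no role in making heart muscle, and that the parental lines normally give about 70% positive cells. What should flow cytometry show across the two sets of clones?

I first ask what separates the two sets of clones besides the missing 10 kb. Cutting with Cas9 and growing from single colonies can select chromosomal abnormalities or poorly pluripotent cells, and either could reduce cardiac yield. That would be a serious confound against the parental lines. Here, though, the wild-type clones have been through the same transfection, picking and expansion, and are matched for passage and density, so damage from culture should fall on both sets alike.

Does it cancel completely? The deletion clones have certainly been cut, whereas some wild-type clones may never have received active Cas9. Large rearrangements, or selection for a weakened p53 response, could therefore be somewhat commoner among the deletions. To mimic a cardiac phenotype, however, such damage would have to impair most of the independent deletion clones in both backgrounds while sparing their controls. One odd clone is plausible, but a consistent shift across six is unlikely.

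I also wonder about the CHIR99021 response, which is sensitive to confluence. A faster-growing clone can miss the best window despite matched seeding, and this can move an individual differentiation by tens of percentage points. With a locus that plays no part in the process, I see little reason for that variation to follow genotype.

I therefore expect both deletion and wild-type clones to give roughly 70% troponin T-positive cells, with overlapping distributions and no consistent genotype difference in either H1 or IPRN13.13. As a rough guide, individual runs might range from 50 to 85%, with an occasional poor one, and both sets should beat. A clone that fails repeatedly deserves a karyotype and pluripotency check, but the comparison is sound as planned.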